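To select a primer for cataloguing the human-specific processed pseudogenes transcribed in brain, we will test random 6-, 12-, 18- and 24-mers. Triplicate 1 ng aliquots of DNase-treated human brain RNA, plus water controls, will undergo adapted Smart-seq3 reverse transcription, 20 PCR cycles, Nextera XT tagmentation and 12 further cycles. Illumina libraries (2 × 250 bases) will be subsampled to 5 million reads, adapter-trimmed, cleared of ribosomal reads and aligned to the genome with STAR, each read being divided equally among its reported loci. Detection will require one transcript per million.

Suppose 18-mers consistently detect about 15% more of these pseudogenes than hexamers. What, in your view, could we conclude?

Let's follow one read from an abundant parent mRNA. A human-specific processed pseudogene is a recent, intronless copy of that message, often around 99% identical or better. Many fragments will cover no distinguishing base, especially when tagmentation leaves inserts shorter than our paired reads could span. STAR reports both loci, and we give half the read to the pseudogene even if it is silent. Reads crossing exon junctions also fit the copy without a gap.

Is that enough to matter? With a parent at 100 TPM, leakage of roughly 1% reaches our threshold, and equal splitting could easily transfer tens of percent. Many parents are highly expressed housekeeping genes, so false detections could exceed the whole 15% difference. A primer that changes parent coverage or insert length would shift that count reproducibly. Neither DNase nor water controls help, because these reads come from real RNA.

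We could conclude only that 18-mers put more pseudogene annotations above threshold in this pipeline, probably largely through parental reads. That doesn't establish more transcribed pseudogenes or a better primer. Before choosing, we should recount using only fragments covering pseudogene-specific bases or unique flanking sequence, with no-reverse-transcriptase controls to exclude residual genomic DNA.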